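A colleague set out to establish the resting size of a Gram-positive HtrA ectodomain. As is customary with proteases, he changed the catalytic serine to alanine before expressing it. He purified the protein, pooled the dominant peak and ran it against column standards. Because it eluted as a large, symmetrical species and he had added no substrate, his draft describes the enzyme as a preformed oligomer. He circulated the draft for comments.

**Review.** The draft makes a claim about the wild type, which was never measured. An inactive HtrA can purify as a tidy oligomer although its active parent is monomeric. Retained host peptides could explain this, but so could a change in the protein itself, so refolding would not rescue the claim. The precedent is a single enzyme, and only a direct comparison will show whether this one behaves likewise.

He should rebuild the construct with serine as the sole difference and purify both natively, this time keeping every peak. Self-digestion may prove negligible. Once a gel and a β-casein digest show that the wild type is whole and active, he should size both at equal loads over several concentrations and pH values, then divide apparent by sequence mass. Light scattering can decide unclear ratios.

The conclusion should follow the substrate-free wild type, and a monomer would be entirely credible. If the oligomer appears only with alanine, he should describe it as mutant-associated, leaving its role in cells open.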